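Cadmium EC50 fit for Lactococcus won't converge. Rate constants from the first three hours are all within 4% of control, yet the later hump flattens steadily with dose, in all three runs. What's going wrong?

With every rate within 4% of control, nothing constrains the EC50. Cadmium is probably hitting a later, more sensitive metabolic phase.

1. Plot heat flow P against cumulative heat H to remove delays, which distort fixed time windows.
2. Fit each phase separately, excluding transitions and tails: P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means lower apparent nutrient affinity. Compare r0 and Hf with control, since their changes can cancel. They are descriptive, and inseparable for peaks near or below H0/2.
3. Fit the hump's height against dose log-logistically, fixing the top at 100% of control and, if necessary, the bottom at zero. State the phase and endpoint.
4. If inhibition never reaches 50%, report the EC50 as above your top dose and extend the range.

Cadmium may also accumulate, or be freed by acidification. Repeat with extra MOPS buffer and measure final pH. A weaker effect implicates acidification.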